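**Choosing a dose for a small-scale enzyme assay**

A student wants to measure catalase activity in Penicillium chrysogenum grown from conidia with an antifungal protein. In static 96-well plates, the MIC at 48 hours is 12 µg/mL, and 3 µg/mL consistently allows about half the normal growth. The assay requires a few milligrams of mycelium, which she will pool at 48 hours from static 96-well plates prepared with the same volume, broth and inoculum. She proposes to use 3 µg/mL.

Use 3 µg/mL as proposed, and prepare about twice as many treated wells as control wells. A plate MIC can mislead when cultures dosed at inoculation are moved to strongly shaken flasks, where growth may fail at a small fraction of it and a fresh titration to well below MIC/100 is warranted. Here the mycelium comes from the very conditions in which the dose was measured, so the observed partial growth applies directly. Pool enough wells for each replicate, include untreated controls, and express catalase activity per milligram of extracted protein.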